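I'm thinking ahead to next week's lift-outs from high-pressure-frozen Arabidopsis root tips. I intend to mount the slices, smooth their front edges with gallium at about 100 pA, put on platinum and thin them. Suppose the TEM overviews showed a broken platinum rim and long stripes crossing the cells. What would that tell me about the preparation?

If the stripes followed the milling direction, I'd read them as curtaining. It wouldn't mean I had polished carelessly, because a low current on a bare-topped section doesn't remove enough of it. Platinum forms a patchy layer on a rough face, and those breaks probably contribute to the stripes.

What gives an unbroken layer and very little curtaining in this material is a complete sequence: 20 seconds of organometallic platinum on top, a 1 nA polish of the face, then a 60-second face coat. If that beat my original plan, I couldn't credit the cap, since I'd have raised the current too.

Labs don't all get the same outcome, so I need my own comparison. I'd mount six slices from one block together, polish three at 1 nA before capping and three after, finish them identically, and score gaps and stripes blind.

Equal striping would send me to the face coat, contamination and the tissue. Two smooth groups would let me use either order. If the slices capped first look better, I'll make that my routine.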